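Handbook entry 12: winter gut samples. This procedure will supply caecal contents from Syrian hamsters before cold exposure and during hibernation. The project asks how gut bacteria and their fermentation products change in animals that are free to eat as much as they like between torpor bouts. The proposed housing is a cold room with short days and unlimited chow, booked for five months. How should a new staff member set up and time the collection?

The samples must reflect unrestricted eating, and gut fermentation depends directly on the food supplied. The long wait for hibernation becomes a problem when animals are needed within weeks. In that case, cold acclimation followed by stepped rationing can bring onset forward to about a month. Here, underfeeding would confound the measurement, whatever accounts for that faster onset, so use the ordinary procedure.

1. Collect baseline samples from animals on the same chow, so that diet stays constant across the comparison.
2. House the remainder in cold and short days with food always available, and record intake to help interpret the fermentation results.
3. Allow about three months for onset. Quiet early weeks are normal, and the booking leaves enough room.
4. Monitor core temperature and agree beforehand when to warm an animal, because failed arousal can be fatal.
5. Confirm repeated torpor and spontaneous rewarming, since one temperature drop does not establish continued cycling.
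6. Collect at a consistent point in the bout, so that samples are comparable, and keep the hoppers full throughout.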